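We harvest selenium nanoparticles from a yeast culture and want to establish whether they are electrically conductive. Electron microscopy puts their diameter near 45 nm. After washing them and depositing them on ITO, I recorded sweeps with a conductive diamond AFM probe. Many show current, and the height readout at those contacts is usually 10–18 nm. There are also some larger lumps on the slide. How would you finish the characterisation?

Base the analysis on the contact heights, because the 45 nm diameter overstates your gap. At 10–18 nm, even an insulator can appear conductive through leakage, which sometimes extends to about 20 nm. This is not seen everywhere, and some instruments have a much shorter reach, so calibrate your own.

Prepare ITO carrying vaterite and gold particles that span your heights, including the lumps. Dry them alongside the selenium under vacuum overnight, then measure in dry air with unchanged probe type and settings. About 100 sweeps on bare ITO will show your upper conductance limit.

Image without contact, lift between targets, and graph each sweep's near-zero dI/dV against contact height minus substrate height. Selenium readings count only beyond the height where vaterite becomes undetectable while gold still conducts strongly.

Should single particles lie lower, describe their current as unresolved from leakage. Turn to the lumps, choosing smooth, continuous ones, since loose aggregates can block current at their junctions. Conduction there would be supporting evidence only for the individual particles.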